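In single-molecule fluorescence assays, at least one truncated kinesin-1 runs for longer when it carries a freely trailing 3 kb double-stranded DNA than when it walks alone. Runs last roughly one and a half times as long, although the size is uncertain and part of the gap could reflect sampling or scoring.

It is tempting to treat an unanchored cargo as no load, and its runs as interchangeable with those of the bare motor. That can change the apparent effect of force. When kinesin-1 pulls against DNA anchored to the microtubule, its stalls can last about three times as long as bare-motor runs, but only about twice as long as runs with free DNA. Which is the truer zero-load reference is unsettled.

One unproven explanation for the longer runs is that slowly diffusing DNA keeps a detached motor near the microtubule long enough to rebind unseen, merging consecutive runs. Alternatively, the DNA could reduce detachment directly through weak contact with the motor or microtubule.

By default, measure durations both with and without cargo. A workable recipe is to label the cargo in a second color, such as Cy5 with a GFP motor, and score cargo-carrying runs separately. For a similar system, use 1.5 times the bare-motor duration as a planning value, and choose movie lengths, illumination and microtubules that can capture a doubled mean. With other motors, cargoes or salt concentrations, allow for lengthening without assuming the same size.

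To check your own system, record two-color movies in about three independent chambers. Compare runs with and without cargo in the same movies, using fits that account for one shared minimum duration. Bootstrap the ratio of fitted mean durations, collecting more runs if the interval is wide. If it is tight around 1, one reference will do. If it is clearly above 1, keep both and use your own ratio for planning.

Do not carry the factor over to anchored tethers. At an estimated load of around 1 pN, kinesin-1 still outlasts its bare-motor runs, but at least one kinesin-2 does not, and at least one kinesin-3 lets go much sooner than it does alone. A taut tether shows backward slips, but small ones can go unseen. When that kinesin-3 stalls, roughly two-fifths of its slips are estimated to fall below a 60 nm detection limit.

Unless your own comparison shows that they match, report bare-motor and free-cargo durations separately, and state any effect of force against both.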